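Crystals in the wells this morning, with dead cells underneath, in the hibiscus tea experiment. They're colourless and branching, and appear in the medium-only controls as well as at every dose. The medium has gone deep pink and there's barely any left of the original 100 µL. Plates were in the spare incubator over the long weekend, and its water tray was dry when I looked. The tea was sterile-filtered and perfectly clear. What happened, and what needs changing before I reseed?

The wells dried down. With the water tray empty, the medium evaporated until its salts crystallised, and the rising osmolarity killed the cells. Crystals in the medium-only controls clear the tea. The deep pink fits concentrated, alkaline phenol red.

Discard the plates, refill the tray with sterile water and let the incubator equilibrate overnight. Check its CO2 independently too, since low CO2 also turns medium pink, and look at the door seal.

When you reseed, use 200 µL per well, fill the outer wells with sterile PBS and keep cells in the inner 60. Top up the tray before every weekend. A medium-only plate weighed before and after a night or two will show whether the spare is holding humidity. If it isn't, use the main incubator.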